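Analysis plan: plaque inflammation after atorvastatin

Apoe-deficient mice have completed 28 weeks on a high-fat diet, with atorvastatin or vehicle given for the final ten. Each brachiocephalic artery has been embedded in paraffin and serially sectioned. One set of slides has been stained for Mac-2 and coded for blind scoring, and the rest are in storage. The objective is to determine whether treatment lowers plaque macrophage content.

The primary outcome will be CD68 staining on the stored slides. Mac-2 (galectin-3) labels a macrophage subset that may be a minority in lesions this advanced. Statins can enlarge its share, so Mac-2 could conceal or reverse a benefit, even with blind scoring.

1. We will co-stain three to five sections per mouse for CD68, galectin-3 and nuclei, and count across the entire plaque.
2. For each mouse, we will calculate f = double-positive cells / all CD68-positive cells. This will be compared between arms as a separate phenotype outcome.
3. We will check whether the drug-to-vehicle CD68 ratio approximates the Mac-2 ratio × f(vehicle)/f(drug), using our own f values. Areas and counts differ, so this serves only as a consistency check.
4. We will assess overlap with smooth muscle actin, because smooth muscle cells can acquire CD68. They can also lose actin, so we will not assign origin without lineage tracing.

Any statement about stability will additionally require measurements of collagen, smooth muscle and necrotic core.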